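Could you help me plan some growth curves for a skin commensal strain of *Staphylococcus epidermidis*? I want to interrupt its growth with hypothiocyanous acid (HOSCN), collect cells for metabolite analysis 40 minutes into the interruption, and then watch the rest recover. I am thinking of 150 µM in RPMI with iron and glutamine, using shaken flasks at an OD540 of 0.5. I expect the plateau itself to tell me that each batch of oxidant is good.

Settle the medium before committing any samples. In mid-log *S. aureus* COL, about 135–250 µM HOSCN interrupts growth for one to two hours in LB, whereas even 250 µM causes no notable delay in supplemented RPMI. The cause is unknown, and your species may behave differently. Still, you could get no plateau and throw away good oxidant, so I would proceed as follows.

1. Prepare HOSCN with lactoperoxidase just before use, and filter off the enzyme.
2. Judge the batch chemically. Measure its bleaching of 2-nitro-5-thiobenzoate at 412 nm with a 1 cm path. Multiply the absorbance drop by the dilution factor and divide by (2 × 14,150) to obtain molarity.
3. Grow your strain to an OD540 of 0.5 in both LB and your RPMI. Including LB is the most important change to your plan.
4. Divide each culture among doses of 0, 94, 136, 176 and 250 µM. Use the same batch throughout, and equalize the added volumes with buffer.
5. Read density for about four hours, comparing each flask with the untreated one in its own medium. You want a plateau that lasts well beyond 40 minutes and gives way to growth at the normal rate.
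6. Plate just before dosing and again at 40 minutes. Reject any condition that lowers the viable count, since growth of survivors can pass for recovery of the whole population.

Should the RPMI cultures carry on growing, do not describe the strain as resistant. The curves alone cannot tell you whether those cells tolerated the oxidant or encountered less of it.

Your question requires a reversible interruption and does not depend on host-like conditions, so treat LB as the leading candidate. Take the medium and dose that meet the criteria in steps 5 and 6, and collect your metabolite samples from three independent cultures with paired buffer controls.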